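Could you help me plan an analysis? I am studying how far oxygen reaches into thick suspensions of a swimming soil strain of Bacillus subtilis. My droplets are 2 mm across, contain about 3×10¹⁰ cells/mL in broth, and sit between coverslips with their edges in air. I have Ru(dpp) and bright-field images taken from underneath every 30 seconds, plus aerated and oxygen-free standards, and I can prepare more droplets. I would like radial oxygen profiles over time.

Your most important decision is which pixels to convert. If central cells run out of oxygen and stop swimming, they will sink into a scattering layer between dye and objective. The lost brightness reads as oxygen. Mixed standards lack this layer, and a transmitted-light correction may miss it because it averages over depth.

1. Estimate the penetration length, L = √(D·c_sat/(k·n)), from oxygen diffusivity, saturation concentration, uptake per cell and cell density. E. coli in rich medium uses about 3×10⁵ molecules per cell per second, which would give roughly 200 µm here, but use your strain's value. Expect a core if the radius exceeds L.

2. Outline the dense core from bright-field alone, in every frame. It can appear within minutes and later erode.

3. Inspect a fresh droplet at high magnification. Check that cells swim initially and then stop in the core. This reasoning comes from E. coli, and may fail if yours swim anaerobically or stop for another reason.

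4. Mask each core and label it inferred anoxic. Convert frames without one in full.

5. In the motile shell, subtract background and average intensity by distance from the edge. Flag any dense band at the air interface, since it may scatter too.

6. Calculate F = I/I_air, then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for your oxygen-free standard. Use an empirical curve if intermediate standards depart from this relation. For total oxygen, integrate only over the shell.

7. Check that the initial shell width is near L and that oxygen approaches zero at the core. An apparent rise further inward indicates the artefact, because glass admits no oxygen. Do not pin the edge to saturation, as slow interfacial transfer can keep it lower.

To measure the core directly, you would need a readout less sensitive to scattering, such as lifetime imaging.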